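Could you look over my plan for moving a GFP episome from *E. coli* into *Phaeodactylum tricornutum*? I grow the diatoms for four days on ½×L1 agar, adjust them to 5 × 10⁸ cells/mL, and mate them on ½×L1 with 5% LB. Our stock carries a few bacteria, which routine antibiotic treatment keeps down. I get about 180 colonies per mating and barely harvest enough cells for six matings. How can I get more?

Grow the diatoms on your mating agar too. For one litre, autoclave 10 g agar in 450 mL water, cool to 50°C, and add 500 mL sterile L1 and 50 mL LB. Give them four days at 18°C under lights, check microscopically for bacterial overgrowth, and mate at your usual density.

Expect about twice the harvest of plain agar, and about twice the exconjugants from the same number of cells. Your few resident bacteria are no reason to withhold LB. The evidence covers only one strain, so run your old medium alongside at first.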